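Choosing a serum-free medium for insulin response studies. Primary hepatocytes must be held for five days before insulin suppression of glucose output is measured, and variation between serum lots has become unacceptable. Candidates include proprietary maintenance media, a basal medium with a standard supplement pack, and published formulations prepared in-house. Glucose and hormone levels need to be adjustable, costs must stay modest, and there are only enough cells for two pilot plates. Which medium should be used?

I'd make a published-style formulation in-house, since proprietary media often conceal hormone levels and standard packs supply around 1 µM insulin, enough to blunt the response. Use glucose-free DMEM with 5.5 mM glucose, 2 mM glutamine, nonessential amino acids, 0.2% BSA, 5 µg/mL transferrin and 5 ng/mL selenite, in collagen sandwich culture.

- On plate one, compare 0.1 and 1 nM maintenance insulin with 10 and 100 nM dexamethasone. Include similarly supplemented Williams' E, a good fallback if its 11 mM glucose is acceptable.
- On plate two, confirm the winner with a 0.1 to 100 nM insulin curve.

Withdraw insulin overnight, then assay without glucose, using 10 mM lactate, 1 mM pyruvate and 1 nM glucagon. Choose by reproducible suppression on day five, and reserve your BSA lot.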